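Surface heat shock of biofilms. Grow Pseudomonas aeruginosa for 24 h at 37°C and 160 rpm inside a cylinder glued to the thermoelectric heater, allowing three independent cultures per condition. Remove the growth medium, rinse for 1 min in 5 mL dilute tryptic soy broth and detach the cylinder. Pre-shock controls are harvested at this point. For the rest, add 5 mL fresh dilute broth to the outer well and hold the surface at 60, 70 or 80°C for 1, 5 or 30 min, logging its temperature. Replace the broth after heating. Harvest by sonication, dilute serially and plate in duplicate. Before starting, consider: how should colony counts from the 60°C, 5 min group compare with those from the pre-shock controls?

Pseudomonas aeruginosa forms no spores, and 60°C is far above its growth limit in the low to mid 40s. At this temperature, proteins, ribosomes and membranes are damaged within seconds to minutes. The biofilm is thin and sits directly on the heater, so it should closely follow the logged surface temperature. Biofilm cells tend to tolerate heat better than suspended cells, so some will probably survive five minutes.

The heated samples also receive a short soak and a broth change that the controls do not, which raises the question of whether handling could account for their lower counts. Both groups, however, have already had the rinse and cylinder removal that dislodge the loosest cells. Dilute tryptic soy broth does not kill this organism, and five minutes allows little growth or dispersal. One further gentle exchange might remove some tens of percent of the cells. Even losing half would be only 0.3 log, comparable to ordinary variation among cultures and small beside the expected thermal killing.

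Average the duplicate plates for each culture, convert to log CFU per unit area, and compare the three cultures in each group. Plate low dilutions of the heated samples so that survivors remain countable.

The 60°C, 5 min group should give far fewer colonies than the pre-shock controls, roughly a hundredfold to ten-thousandfold fewer, with heat responsible for the great majority of that log reduction.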